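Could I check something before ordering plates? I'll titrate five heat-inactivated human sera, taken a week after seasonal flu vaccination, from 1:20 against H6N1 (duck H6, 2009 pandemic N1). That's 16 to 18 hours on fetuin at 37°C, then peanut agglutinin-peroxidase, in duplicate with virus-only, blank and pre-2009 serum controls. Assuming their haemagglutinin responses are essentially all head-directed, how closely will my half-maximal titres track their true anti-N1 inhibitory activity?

The detail I notice is the H6. You're using whole virus, so antibodies bound to haemagglutinin could hinder its attachment to fetuin or crowd the neighbouring neuraminidase. Either would expose less galactose, reduce peanut agglutinin binding and look like anti-N1 activity. A week after vaccination, your donors' haemagglutinin antibodies will be rising, so it's worth asking whether those could bind this virus.

They would have to recognize the H6 head strongly enough to compete with genuine N1 inhibition at the dilution where your curve crosses 50%. Seasonal vaccines contain H1, H3 and influenza B haemagglutinins, and the duck H6 head is antigenically distant from all of them. Head antibodies are overwhelmingly subtype-specific, and most people have never encountered H6, which is why it is used in this assay. The occasional broadly reactive head antibody is unlikely to be abundant enough to move an endpoint. The credible route to interference would be through the stalk, which H1 and H6 largely share, but your assumption removes that.

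The remaining conditions are conventional. Heat inactivation reduces nonspecific serum inhibition, overnight incubation at 37°C is standard, and the virus-only and blank wells define your signal range. With the usual virus dose in the linear part of that range, half-maximal signal should reflect antibody acting on N1.

So I'd expect your titres to track true inhibitory activity against the 2009 N1 closely, to within ordinary assay variation of roughly one twofold dilution. Subtract the blank, express each well as inhibition relative to virus alone, and fit the dilution curve, reporting any serum that never reaches 50% as below 1:20. Differences of fourfold or more between sera should be real, while twofold differences may be noise. Go ahead and order the plates.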